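Fluorescent dextran is meant to show how fast cells take in fluid. Cultured fly cells, however, begin releasing it within minutes. The actin inhibitor Latrunculin A slows both entry and exit, so during a long exposure treated cells catch up with controls, and a large entry defect vanishes.

Counting closely paired sister astrocytes is likewise meant to reveal recent division in mouse cortex. But pairs separate more slowly with age, and some probably stay together, so they remain common when division has almost ceased. Both methods credit to arrival a quantity that departure also governs.

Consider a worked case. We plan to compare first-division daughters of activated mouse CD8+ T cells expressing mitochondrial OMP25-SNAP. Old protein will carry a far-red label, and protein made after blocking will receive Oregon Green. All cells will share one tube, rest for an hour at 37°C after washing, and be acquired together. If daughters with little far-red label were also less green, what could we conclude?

The design takes a single late look at a pool that can empty. Sharing a tube equalizes the time available for loss, but cannot equalize its rate.

Green protein corresponds to the dextran or the astrocyte pairs, and mitophagy to efflux or separation. In those examples slow departure flatters the input. Here, daughters with little old label are known to clear new label fastest, so their synthesis is understated. We could conclude only that they hold less signal after an hour.

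Nearly all these cells start out labeled, and autophagy dims a subset over roughly 30 minutes to two hours. The interval to cut is therefore the one after labeling. Wash two or three times at 4°C, keep the cells on ice, and estimate synthesis immediately. Return other aliquots to 37°C with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. For each subset, subtract time-matched tag-negative fluorescence and divide by the starting value to obtain retention.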